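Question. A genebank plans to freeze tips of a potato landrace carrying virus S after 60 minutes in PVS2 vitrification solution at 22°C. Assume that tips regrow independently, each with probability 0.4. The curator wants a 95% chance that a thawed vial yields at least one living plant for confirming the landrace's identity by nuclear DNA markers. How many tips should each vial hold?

Model answer. Infected tissue is being frozen under conditions that favour recovery, and such conditions probably keep infected cells alive alongside healthy ones. The regenerants should therefore be expected to retain virus S. If success meant a clean plant, counting shoots would badly overstate it, and the exposure would need extending to around 135 minutes, where only 3–5% regrow.

Here, however, success is a living plant for genotyping. Virus S is an RNA virus that doesn't change the plant's nuclear markers, so an infected shoot counts fully and the ordinary calculation holds.

The chance that all n tips fail is 0.6 raised to the power n. Setting this to 0.05 gives n = ln(0.05)/ln(0.6), or about 5.9. Keep the 60-minute exposure and put six tips in each vial.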